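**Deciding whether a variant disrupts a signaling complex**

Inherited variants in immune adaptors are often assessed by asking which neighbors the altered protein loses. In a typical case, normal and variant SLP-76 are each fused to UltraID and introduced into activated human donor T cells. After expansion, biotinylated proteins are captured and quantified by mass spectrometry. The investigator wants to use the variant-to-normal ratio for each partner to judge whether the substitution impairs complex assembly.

Such ratios mean something only if the normal protein has labeled its neighbors. With the conventional 10 minutes in 50 µM biotin, expanded primary T cells may produce background alone. Dividing one background by another gives ratios near one, and a damaging variant then appears harmless.

Labeling in these cells should therefore begin at 500 µM for 16 hours at 37°C. A window of about 2 hours is preferable when the suspected defect concerns one stage of activation. Aqueous biotin is added to the normal growth medium, because prior starvation can disturb the cells, and is washed away before lysis.

These are starting values with a small evidence base. They are checked by testing both concentrations at 2 and 16 hours and retaining the lowest exposure that labels clearly without changing viability or activation.

Before any ratio is interpreted, the normal fusion must enrich known partners, such as GADS, over both an inert fusion and cells given no extra biotin. The variant is then compared under identical conditions, at matched expression, with total lysates and independent repeats.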